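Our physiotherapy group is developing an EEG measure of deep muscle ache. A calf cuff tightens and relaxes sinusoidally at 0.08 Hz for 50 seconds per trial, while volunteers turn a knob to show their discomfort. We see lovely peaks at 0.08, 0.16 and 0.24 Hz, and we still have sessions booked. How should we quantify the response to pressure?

Use those sessions to record identical inflations with and without the knob. Ongoing rating can generate the upper two peaks while hardly touching the lowest, so totaling them risks overstating the pressure response. This is not established for cuffs, which makes your control especially useful.

Strip out any short bursts accompanying each squeeze first, since repeated bursts can pass for a slow wave. With sound, the fundamental may not survive this step. From trial-averaged log power L, calculate L(0.08) − [L(0.06) + L(0.10)]/2. Include a higher peak only if it remains without the knob, using its value from those runs.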